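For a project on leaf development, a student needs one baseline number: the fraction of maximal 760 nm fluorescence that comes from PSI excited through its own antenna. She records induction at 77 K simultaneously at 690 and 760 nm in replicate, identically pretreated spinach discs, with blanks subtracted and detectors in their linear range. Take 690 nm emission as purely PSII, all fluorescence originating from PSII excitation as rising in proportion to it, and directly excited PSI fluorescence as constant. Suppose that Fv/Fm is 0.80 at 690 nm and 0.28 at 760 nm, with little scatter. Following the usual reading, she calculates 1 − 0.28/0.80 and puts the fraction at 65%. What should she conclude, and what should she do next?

The calculation can be checked directly from your premises. Set maximal fluorescence at 760 nm to one, and call the part originating from PSII excitation P. That part rises in proportion to the 690 nm signal, so 0.80 of it is variable. Directly excited PSI contributes nothing variable. Hence 0.80 times P equals 0.28, P is 0.35, and the constant remainder is 0.65.

Could spillover spoil this? Energy absorbed by PSII and passed to PSI does emerge at 760 nm, and it would matter if she wanted the fraction emitted by PSI. She wants the fraction excited through PSI's own antenna, however. Spillover originates from PSII excitation, so it already belongs to the 35%, together with PSII's own long-wavelength tail. She has no need to separate those two.

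Reabsorption is the next candidate, because a leaf absorbs 690 nm light much more strongly than 760 nm light. A constant attenuation cancels within Fv/Fm, as does detector sensitivity. The two wavelengths can also sample different depths, but that would bias the answer only if their PSII-derived signals rose by different proportions, which your stated assumption excludes. A change in directly excited PSI yield during induction is excluded in the same way.

An instrumental offset would be mistaken for constant PSI emission, and detector saturation would compress the rise, but blanks are subtracted and the detectors are linear. Simultaneous recording means both ratios describe the same disc in the same state. Nor is the arithmetic fragile, since an error of 0.01 in the 760 nm ratio moves the result by little more than one percentage point, and her replicates agree closely.

None of these objections survives, and I am confident in her reading under the stated model. She should conclude that about 65% of maximal 760 nm fluorescence in these discs at 77 K comes from PSI excited through its own antenna. She can record that baseline with the scatter from her existing replicates and move on to the leaf development work.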